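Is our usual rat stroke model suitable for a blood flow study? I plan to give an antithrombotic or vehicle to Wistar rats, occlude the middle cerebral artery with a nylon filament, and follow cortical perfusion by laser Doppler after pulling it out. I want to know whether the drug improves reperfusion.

You could wrongly dismiss the drug if controls reperfuse almost fully anyway. In young male C57BL/6 mice, an hour's occlusion with bare nylon allows about 85% recovery. Collagen coating cuts that to about a third of baseline and roughly doubles infarcts.

Rats may differ, so confirm occlusion in a few vehicle animals and record for an hour after withdrawal. If flow stays consistently low without surgical or probe artifacts, keep your filament. If it nears baseline, pilot bare against coated filaments (dipped repeatedly in 1 mg/ml collagen and air-dried, about 5 µg for mice). Adopt coating if the deficit is reproducible and survival acceptable.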